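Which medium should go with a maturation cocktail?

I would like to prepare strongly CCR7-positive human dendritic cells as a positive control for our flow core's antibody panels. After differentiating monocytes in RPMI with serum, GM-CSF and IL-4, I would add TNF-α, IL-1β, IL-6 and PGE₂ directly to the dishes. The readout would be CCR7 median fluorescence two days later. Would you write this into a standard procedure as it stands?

First find out whether the IL-4 should stay. With TNF-α as the sole maturation stimulus, continued IL-4 cuts surface CCR7 by half or more, and adding your cocktail directly would leave it in the dish. Its effect in mixtures containing PGE₂ is unsettled, so a small paired comparison is worthwhile.

Take day-five cells from two or three donors and wash them thoroughly in RPMI. Residual IL-4 could blur the comparison, because 1 ng/mL already lowers CCR7 in TNF-α-matured cells. Divide each donor's cells between two dishes of fresh serum-containing medium with GM-CSF and your full cocktail. Give one dish 25 ng/mL IL-4 and the other none.

At 48 hours, stain for CCR7 and CD83 and acquire both members of each pair with identical settings. Base the choice on CCR7 intensity within each donor, since similar CD83 staining can disguise a large CCR7 difference.

If the IL-4 dishes are dimmer for CCR7, specify a wash and IL-4-free maturation in your procedure. If they are not, keep IL-4 and write up your original version.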